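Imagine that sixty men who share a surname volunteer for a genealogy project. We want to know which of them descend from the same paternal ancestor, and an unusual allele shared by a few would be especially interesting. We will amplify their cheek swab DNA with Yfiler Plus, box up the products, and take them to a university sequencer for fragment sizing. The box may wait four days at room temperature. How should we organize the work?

Start with those four days in the box. You tend to think of a finished PCR as inert, but the Taq in it is still working. In a different Y-STR kit, AGCU Y43CS, a new peak rises about one base to the right of the allele while the original falls. The enzyme may be adding a second untemplated base, or it may be completing ordinary A-tailing. At susceptible loci, four warm days are enough to leave only the new peak, and a refrigerator merely slows the change.

Think what that would do to a family tree. You would see a beautiful peak, record a microvariant, and perhaps group several men into a branch when all they shared was a box.

Does it happen with Yfiler Plus? We cannot tell that from another kit. VeriFiler Plus, for instance, keeps its sizes for ten days, but a similar name is no guarantee. So here is how you find out.

Amplify a male control and divide the product in three. Inject the first part right away. Protect the second right away, by freezing at −20°C, adding EDTA to about 3 mM, or adding three volumes of formamide. Give the third no treatment, and keep it as long and as warm as a volunteer's sample might ever be kept. Then run the second and third side by side.

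When both match the first, your storage passes. When only the unprotected part has acquired a longer peak, you must protect everything that waits. And until you have the answer, protect everything anyway.

Please don't try to cure this peak with a longer final extension, which makes it bigger, or with another round of heating, which achieves nothing. If a stored sample disagrees with its fresh trace, believe the fresh one or amplify again.

For our sixty men, then, each 10 µL of product gets 30 µL of formamide as soon as cycling finishes, and only then goes in the box.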